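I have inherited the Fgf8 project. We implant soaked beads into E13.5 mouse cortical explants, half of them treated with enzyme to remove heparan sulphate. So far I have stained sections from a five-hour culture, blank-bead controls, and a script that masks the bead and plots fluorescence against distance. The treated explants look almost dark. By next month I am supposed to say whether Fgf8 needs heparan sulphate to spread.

The script throws away the bead, which is my only direct view of the source. Tissue lacking heparan sulphate can cost a bead about half its signal within hours, and a gradient that starts above control can end up nearly invisible. Equal soaking therefore doesn't tell me that these dark explants had an equal supply.

I'll start by fixing both groups in parallel at one, two and five hours. In every explant I'll measure a thin band just inside the bead's outer edge. If that saturates, I'll add a shorter exposure, identical across groups.

Separately, I'll measure tissue in 10 µm rings out to about 200 µm. I'll subtract the corresponding blank-bead background from both measurements and scale to one reference, the mean innermost ring of the one-hour controls.

Next I'll calculate each profile's area and choose a decay model from the residuals. An exponential is straight on semilog axes, while a power law follows log I = a + b log d, with intensity I at d micrometres from the edge. Here b describes decay and a estimates log intensity at 1 µm.

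The deciding step is to compare bead signals first, by two-way ANOVA on treatment and time, with confidence intervals. I'll check that the intercepts agree, although they come from tissue and cannot replace bead readings.

Where beads match, I can attribute area and slope differences to tissue. Elsewhere I'll report depletion and rely on earlier, matched times. I won't divide by final bead signal, since earlier output also built the gradient. If depleted five-hour samples are all I get, I'll say that source and tissue effects are inseparable. I'll claim a steady state only where a group's successive profiles agree.

The evidence on timing is narrow, so my own series must set the window. Any depletion could mean faster release or lower stability, and might explain only part of the darkness.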